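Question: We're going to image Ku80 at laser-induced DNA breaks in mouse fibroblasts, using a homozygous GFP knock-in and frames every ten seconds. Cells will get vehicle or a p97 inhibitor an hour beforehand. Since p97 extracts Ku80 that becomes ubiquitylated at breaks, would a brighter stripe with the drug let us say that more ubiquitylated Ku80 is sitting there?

Best answer: Overexpression is the standard objection to GFP recruitment assays, and your knock-in avoids it.

The weak link is using a protein's location to report its removal tag, after removal has been halted everywhere. Such a halt can trap reusable tags on older targets. A newcomer may then linger either because it is tagged and can't be removed, or because it never got tagged.

Both kinds of Ku80 glow equally, so you could claim that ubiquitylation rose when it actually fell.

After p97 inhibitor pretreatment, human DDB2 can accumulate at UV lesions while its ubiquitylation drops steeply. As with proteasome inhibitors, the cause is probably a lack of free ubiquitin when damage arrives. Reports conflict, and Ku80 may behave differently, so measure it directly.

Induce breaks across whole dishes, with and without pretreatment, and keep undamaged controls for both. Harvest early, denature, digest with nuclease and pull down Ku80, ideally from a chromatin fraction as well. Take the ratio of ubiquitin to recovered Ku80, relative to undamaged vehicle. Until you have that, describe a brighter stripe only as increased accumulation.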